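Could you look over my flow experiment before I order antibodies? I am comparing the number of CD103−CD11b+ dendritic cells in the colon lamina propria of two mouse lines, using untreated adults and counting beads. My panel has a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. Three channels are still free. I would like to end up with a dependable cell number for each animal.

Spend two channels on CD14 and CD26, and the third on CD88 for brighter staining of conventional macrophages. Your present panel counts certain colonic macrophages as dendritic cells (DCs), because they are CD24+ and lack CD64. They also lack CD88 and F4/80. CD14 does label them, but dumping it would cost you a true DC subset.

Harvest matching colon regions. Starting with live, lineage-negative CD45+MHCII+ events, drop Ly6C+, CD64+ and CD88+ cells, then gate CD11c+CD24+ and CD103−CD11b+. Now plot CD14 versus CD26, guided by staining controls, CD103+ DCs (CD14−CD26+) and conventional macrophages (CD14+CD26−). Keep both the CD14−CD26+ and CD14+CD26+ cells as DCs, and tally CD14+CD26− cells as atypical macrophages.

For each animal, recovered DCs equal the bead-derived parent count multiplied by the fraction in the two CD26+ gates. Expect around 30% of the parent to be CD14+, but never subtract that figure, since it includes DCs and may differ between your lines.

The scheme comes from a single laboratory, so confirm that sorted CD14+CD26− cells ingest zymosan far more readily than the DCs.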